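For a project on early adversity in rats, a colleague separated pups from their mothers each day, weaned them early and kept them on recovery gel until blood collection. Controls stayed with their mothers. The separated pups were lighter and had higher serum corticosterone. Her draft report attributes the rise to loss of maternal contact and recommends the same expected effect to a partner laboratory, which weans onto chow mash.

Both the attribution and the recommendation are premature. In mice, low-protein, vitamin-free gel can lower weight and raise corticosterone, while moistened chow leaves both near control values. Her rise may partly reflect malnutrition, and the partner laboratory might see none, so even a discounted estimate is unsafe. The mouse evidence is limited and may not extend to rats. She should check the gel's composition, then compare normally reared controls with separated pups on each food, using several litters per group. Attributing the rise to daily separation also requires unseparated pups weaned early onto the same diet.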